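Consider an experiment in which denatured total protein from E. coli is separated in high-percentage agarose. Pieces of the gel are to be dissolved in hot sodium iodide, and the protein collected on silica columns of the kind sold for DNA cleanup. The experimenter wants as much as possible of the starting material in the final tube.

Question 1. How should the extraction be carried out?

Put 1% β-mercaptoethanol or 1% DTT in the solution that dissolves the gel. Estimate the gel volume, and combine 10 times that volume of 7.5 M NaI with 4 times that volume of 3.75 M NaCl, for final concentrations of 5 M and 1 M once the gel is counted. Add the reductant, then the gel, and heat until it dissolves. Keep the final agarose at or below 0.8%. Load the column, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. Rinsing with water or 70% ethanol can lose protein, and plain water or Tris elutes poorly after ethanol.

Question 2. Why is it not enough to use iodide alone and confirm that little protein passes through the column?

Without reductant, recovery is poor even when the flow-through is almost empty. Mercaptoethanol raises the yield substantially while leaving the flow-through loss no smaller, so the missing protein probably binds and fails to come off. Extra salt is the remedy for a different problem, in which protein does turn up in the flow-through. With all the steps above, expect about 70–85% of an individual protein back from loads of 5–200 µg. Small proteins do less well, and binding below pH 5 helps them modestly.

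Question 3. Could the reductant be added at a later step instead?

That should not be assumed. A urea eluent with 2% DTT still gives low recovery after binding without reductant, but it also lacks SDS, so timing may not be the reason. To find out, divide one sample into four portions. Give one no reductant, and give the others 1% before melting, after melting and cooling, or in the eluent only. Elute them all with SDS and compare them with the input on a gel. Unless a later addition performs just as well, add the reductant before heating.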